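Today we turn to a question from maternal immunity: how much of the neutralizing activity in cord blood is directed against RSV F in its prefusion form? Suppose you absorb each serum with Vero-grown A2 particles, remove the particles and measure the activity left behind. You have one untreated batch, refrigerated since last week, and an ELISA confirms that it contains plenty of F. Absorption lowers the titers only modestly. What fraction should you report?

You cannot report one yet, because particles remove only antibodies against the shapes they carry. F refolds irreversibly on its own, and after about three days in the refrigerator, expect hardly any prefusion form. Prefusion-specific antibodies would stay in the serum, and you would underestimate their contribution.

So qualify the particles first. Titrate them alongside stabilized prefusion protein in a sandwich ELISA whose capture antibody blocks neither AM22 nor motavizumab. For each detector, multiply the standard concentration at a linear-range absorbance by the sample dilution factor giving that absorbance. AM22 divided by motavizumab is your relative prefusion level. The timescale comes from limited work, so check your own batch.

Then start again. Let that ratio set the harvest, beginning around 60 hours. Scrape and clarify cold, never sonicating, and absorb that day. Otherwise, fix fresh particles for 12–24 hours at room temperature, testing formaldehyde around 0.05% and choosing the middle of the range that keeps both signals. Finally, run parallel absorptions with postfusion protein and a control lacking F, since particles also remove antibodies against other targets.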